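A hasty reader, seeing an immune receptor blocker barely outperform its control DNA strand, would call the blocker weak. Yet at high doses the supposedly inactive strand can dampen cytokine release too. At lower doses it can stimulate release, flattering the blocker instead.

In rats, a suture tied around the eye models glaucoma. A sham suture lying flat can also raise pressure and kill retinal cells, probably by slowly tightening. In both cases, a control that imitates the treatment narrows the gap between them.

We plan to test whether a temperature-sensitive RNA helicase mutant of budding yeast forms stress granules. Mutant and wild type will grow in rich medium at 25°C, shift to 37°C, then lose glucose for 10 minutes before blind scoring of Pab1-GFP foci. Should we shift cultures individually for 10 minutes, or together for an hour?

Either way, the reference cells undergo a substantial treatment. If that lowers the response, less remains for the tested factor to remove.

| Control | Its own effect | What is hidden |
|---|---|---|
| High-dose strand | Less cytokine | Receptor blockade |
| Flat suture | Cell loss | Pressure damage |
| Long-heated wild type | Fewer granules | Mutant defect |

A necessary helicase could therefore look dispensable.

An hour at 37°C can itself suppress glucose-deprivation granules, for reasons still unproven, so choose 10 minutes in prewarmed medium. Keep half of each culture at 25°C, and confirm that shifted wild type responds nearly as well as unshifted. If its granules are sparse, reduce the heat without extending starvation. If the mutant looks normal, retest after an hour at 33°C and confirm that the helicase has lost activity.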